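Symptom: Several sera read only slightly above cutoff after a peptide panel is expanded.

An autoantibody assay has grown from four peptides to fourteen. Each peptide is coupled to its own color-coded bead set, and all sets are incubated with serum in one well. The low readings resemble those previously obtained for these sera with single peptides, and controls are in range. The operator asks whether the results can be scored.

These readings arise as the instrument identifies each bead and measures the antibody bound to it. Signal can fall when different peptides are intermixed on one surface, probably because antibodies cannot reach two identical copies. That effect varies between labs, so mixed coatings need checking against individual ones.

Here, every bead carries one peptide, and adding bead sets leaves its spacing unchanged. The agreement with single-peptide readings indicates ordinary weak responses. Subtract background, apply each peptide's validated cutoff and report as usual, keeping all fourteen in the panel.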